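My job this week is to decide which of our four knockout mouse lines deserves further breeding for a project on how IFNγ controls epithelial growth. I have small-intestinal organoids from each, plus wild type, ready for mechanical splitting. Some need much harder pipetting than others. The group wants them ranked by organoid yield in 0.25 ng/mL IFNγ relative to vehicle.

If I plate straight into IFNγ, I could end up breeding a line for how its fragments survive injury. Even this dose cuts establishment just after disruption, though not after 90 minutes, and dividing by vehicle leaves that interaction in the ranking.

I will give every line 24 hours without cytokine, count, then treat for four days only, since five can deplete stem cells. I will compare area alongside yield. The timing may differ in knockouts, so I will first pilot immediate against delayed dosing, with vehicle for each.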